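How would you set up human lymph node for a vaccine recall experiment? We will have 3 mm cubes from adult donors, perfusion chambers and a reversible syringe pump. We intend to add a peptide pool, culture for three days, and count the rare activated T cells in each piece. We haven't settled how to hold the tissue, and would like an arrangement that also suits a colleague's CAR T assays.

Your readout rests on mobile cells staying inside a small fragment while medium washes past. A current tends to strip away anything poorly attached, and when the thing sought is rare, there is little to spare.

Here that means your responding T cells. With the customary collagen sponges, lymphocytes escape from tonsil, probably because they are weakly anchored, and viability suffers. If node behaves likewise, your counts would run low, and a responsive donor could be scored as negative.

Embed four cubes in 300 µL of 0.5% agarose at 40 °C, without sponges. Seat the set gel between the chamber's adaptors, add 10 mL of medium, and alternately infuse and withdraw 3 mL at 1 mL/min, with five-second pauses. Node viability stays near fresh values at day three. That doesn't establish a peptide response, so include a positive stimulation control.

Your colleague can leave the gel on. Although its pores look too small on paper, a few circulating anti-CD19 CAR T cells enter the tissue and deplete B cells measurably within two days.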